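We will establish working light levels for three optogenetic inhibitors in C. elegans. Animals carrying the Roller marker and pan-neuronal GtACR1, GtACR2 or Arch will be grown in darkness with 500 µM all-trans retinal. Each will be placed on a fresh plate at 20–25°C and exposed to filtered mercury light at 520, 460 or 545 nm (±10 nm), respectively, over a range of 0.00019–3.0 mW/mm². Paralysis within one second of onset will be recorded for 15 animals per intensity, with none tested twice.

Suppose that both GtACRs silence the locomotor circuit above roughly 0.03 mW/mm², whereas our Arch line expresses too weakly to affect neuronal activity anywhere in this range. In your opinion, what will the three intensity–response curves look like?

The design gives independent measurements at each intensity, and the range extends about a hundredfold on either side of the proposed GtACR threshold, so it should capture both ends of those curves.

Could the brightest light stop worms on its own and pass for silencing? It would have to do so within one second. At 3.0 mW/mm², that second delivers 3 mJ/mm², which would warm a millimetre of watery agar by roughly 0.7°C even if all of it were absorbed. Worms and agar absorb little visible light, so actual warming will be much less. C. elegans does have an innate response to blue light, but it consists of reversing or speeding up, which would not be scored as paralysis. Immobilisation from light damage takes far longer. Neither effect should distort these curves, particularly as the GtACRs act at a hundredth of the maximum intensity. Rollers move readily, so a sudden stop will be easy to score.

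Plotted against log intensity, GtACR1 and GtACR2 should give similar sigmoid curves, with essentially no paralysis at the lowest levels, a steep rise around 0.03 mW/mm², and a plateau at or near 15 of 15 animals up to 3.0 mW/mm². A few times the threshold, roughly 0.1 mW/mm², should be a good working level for both. The Arch curve will stay flat at or near zero across the whole range.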